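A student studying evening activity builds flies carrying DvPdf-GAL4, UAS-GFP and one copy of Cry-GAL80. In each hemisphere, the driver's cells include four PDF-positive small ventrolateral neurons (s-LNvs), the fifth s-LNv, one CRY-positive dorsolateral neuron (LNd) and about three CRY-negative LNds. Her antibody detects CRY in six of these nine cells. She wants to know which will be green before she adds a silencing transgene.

**1. Which detail deserves attention first?**

A single GAL80 copy faces a driver that is strong in PDF neurons. GAL80 inhibits GAL4 by binding it, so these cells can escape despite containing CRY. Too little GAL80 relative to GAL4 is the likely reason, although that ratio is unmeasured.

**2. Should she expect six cells to go dark?**

No, she should expect about two: the fifth s-LNv and the CRY-positive LNd. The PDF-positive s-LNvs stay green, and apparently so do the CRY-negative LNds. The evidence is qualitative, and weaker for those LNds. She should therefore image her own flies beside siblings lacking GAL80, with PDF and PER co-stains. The two repressed cells' fibres should vanish while the PDF-positive dorsal projection remains.

**3. What could silencing then show?**

An effect abolished by Cry-GAL80 points to the two CRY-positive evening cells. An effect that survives could still come from PDF neurons. To exclude them, she can add Pdf-GAL80, which does block this driver there, and image again. Any other pairing needs its own check.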